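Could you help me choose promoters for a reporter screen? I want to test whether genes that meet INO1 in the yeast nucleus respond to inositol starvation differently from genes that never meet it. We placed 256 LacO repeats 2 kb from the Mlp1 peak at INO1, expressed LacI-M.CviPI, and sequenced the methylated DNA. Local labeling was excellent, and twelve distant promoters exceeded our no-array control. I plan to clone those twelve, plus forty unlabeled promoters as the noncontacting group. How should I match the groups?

Hold off on cloning, because your noncontacting group may contain real partners. Mlp1 marks attachment to nuclear pores, and an array 2 kb from such a site probably moves too little to label most of the regions a longer tether would reach. Expect a list several-fold to over tenfold shorter, even with excellent local labeling.

First, build a strain with the array 7–9 kb from that peak, making sure no other Mlp1 peak is closer on either side. This spacing rests on limited evidence, so run both strains together to see its effect at INO1.

Next, compare each with the no-array control by nucleosome-depleted region. Keep gains with log2 fold change above 0.7 and adjusted P below 0.05 that lie beyond 30 kb or on other chromosomes.

Then draw your contacting group from the new map, flagging any of the original twelve that recur as likely closest partners. Choose comparison promoters that show no gain in either strain, match them for baseline expression and accessibility, and label them "no contact detected."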